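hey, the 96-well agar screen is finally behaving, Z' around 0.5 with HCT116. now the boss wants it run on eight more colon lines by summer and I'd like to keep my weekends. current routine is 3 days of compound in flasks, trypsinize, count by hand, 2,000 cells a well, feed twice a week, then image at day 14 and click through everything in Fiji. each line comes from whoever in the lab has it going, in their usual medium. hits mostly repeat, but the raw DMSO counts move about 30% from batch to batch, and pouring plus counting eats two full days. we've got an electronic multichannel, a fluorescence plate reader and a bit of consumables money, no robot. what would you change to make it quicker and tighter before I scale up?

I'd replace colony counting with resazurin and standardize the cells going in. A 30% drift is tolerable if hits repeat, so normalize to each plate's DMSO wells.

1. Bank each line, STR-checked and mycoplasma-tested. Fix the passage window, harvest at about 70% confluence, reserve one serum lot and keep its percentage constant from seeding through pretreatment. Borrowed cultures are my main suspect for drift.
2. Pilot 500, 1,000, 2,000 and 4,000 cells per well in each line's usual medium. Drop lines that barely form colonies, but first retry any kept in reduced serum after growing them in 10% FBS. Low serum beforehand may suppress a line's colonies even in full-serum agar.
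3. Move pretreatment into 24- or 96-well plates. Count a sister plate with a calibrated DNA dye assay so you still seed equal numbers, checking viability where compounds are toxic.
4. Pour bases ahead, then reverse-pipette 0.35% low-melting agarose from a reservoir held at 37°C. Fill edge wells with PBS.
5. Read at day 7 to 10, using about 44 µM resazurin for 2 to 4 hours at 560/590 nm. Include cell-free blanks and a full-kill control, and try feeding just once.

First, image and then read the same HCT116 plates to check that Z' and hit ranking hold. Resazurin blends colony number, size and metabolism, so confirm hits by imaging, using a batch Fiji macro.

If pouring still dominates, screen in ultra-low attachment plates and confirm in agar, since cells can aggregate in liquid. Stagger two or three lines a week, with HCT116 as your reference.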